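Does a gene missing from an assembly have to be missing from the bacterium? In genomes of extreme GC content, assemblies built first from short reads can omit whole gene clusters despite deep coverage, possibly through library bias or collapsed repeats. Assembling long reads independently can reveal them. In general, a method's blind spots can pass for real absences.

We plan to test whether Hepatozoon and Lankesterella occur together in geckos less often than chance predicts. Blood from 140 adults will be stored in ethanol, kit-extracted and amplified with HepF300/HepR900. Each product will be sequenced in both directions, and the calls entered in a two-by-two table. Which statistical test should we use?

Before choosing, notice that one reaction is supplying both presences and absences for a mixture. Sequences that are recovered poorly can vanish, however carefully the product is read.

| Genome project | Gecko survey |
|---|---|
| Short-read assembly | One PCR and its trace |
| Omitted cluster | Outcompeted parasite |
| More short reads | Sequencing the second strand |
| Independent long-read assembly | A different assay |

**Prediction.** The "both parasites" cell will be too empty, suggesting that one infection excludes the other.

**What to know.** HepF300/HepR900 were designed for Hepatozoon, yet preferentially amplify eimeriorinids, including Lankesterella, from mixed infections. A clean Lankesterella trace leaves Hepatozoon status unknown.

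**What to do.** Retest those geckos with the hemogregarine-specific HEMO primers or melt-curve qPCR, verifying second melt peaks by sequencing. Keep unresolved animals out of the negative cells. Because co-infection is the whole question, run known mixtures too, and remember that a Hepatozoon-only result cannot exclude Lankesterella. Apply Fisher's exact test only once the table has been corrected.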